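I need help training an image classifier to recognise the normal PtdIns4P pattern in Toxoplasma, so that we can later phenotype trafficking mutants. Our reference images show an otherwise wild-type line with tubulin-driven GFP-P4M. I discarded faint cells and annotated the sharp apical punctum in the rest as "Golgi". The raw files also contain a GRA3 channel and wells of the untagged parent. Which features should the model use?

Repair the reference set before choosing features. High levels of P4M can produce an apical mass of small vesicles containing granule cargo. By discarding faint cells, you may have taught the model that this defect is normal, and a mutant that merely expresses less probe could then look like a hit.

Restore the faint cells and bin everything by total GFP. Viewing only GRA3, label vacuoles as having dispersed, clustered or absent granules. Do the same for the untagged parent and a P4M K568A control, using at least 50 vacuoles per line in each of three replicates. Train the normal class only on bins that match the parent. If these are too dim to segment, collect new images with GOLPH3 and apply the same filter.

Redraw the Golgi annotations with help from a TgSORTLR stain. Useful features will then include the shape of the juxtanuclear stack and the number of small apical puncta. Compare mutants at matched brightness and division stage, and verify any granule phenotype in the same mutant without the probe.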